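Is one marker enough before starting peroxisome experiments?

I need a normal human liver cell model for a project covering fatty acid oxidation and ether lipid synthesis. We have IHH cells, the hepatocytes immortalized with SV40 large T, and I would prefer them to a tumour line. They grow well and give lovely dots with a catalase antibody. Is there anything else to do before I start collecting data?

Best answer: Most people would add a C26:0 β-oxidation assay and call the cells validated. IHH will pass that too, while hiding a serious defect. The line lacks PEX7, the receptor for proteins with peroxisomal targeting signal 2 (PTS2). Those proteins stay in the cytosol, leaving phytanic acid α-oxidation and plasmalogens markedly deficient. Your catalase enters by the separate PTS1 route.

Co-stain catalase and peroxisomal thiolase, with HepG2 alongside. Catalase dots with diffuse thiolase mean that PTS2 import has selectively failed. Back this up by blotting thiolase and alkyl-DHAP synthase, which remain as larger precursors unless they enter peroxisomes. The evidence comes from a single IHH stock, so testing yours is worthwhile, but assume it is affected meanwhile.

Above all, choose different normal cells. HepG2 or control skin fibroblasts will do for α-oxidation. Use the fibroblasts for ether lipids, because HepG2 can be very low in plasmalogens. Before relying on HepG2 there, measure its C16:0 dimethylacetal to C16:0 methyl ester ratio against fibroblasts in the same assay.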